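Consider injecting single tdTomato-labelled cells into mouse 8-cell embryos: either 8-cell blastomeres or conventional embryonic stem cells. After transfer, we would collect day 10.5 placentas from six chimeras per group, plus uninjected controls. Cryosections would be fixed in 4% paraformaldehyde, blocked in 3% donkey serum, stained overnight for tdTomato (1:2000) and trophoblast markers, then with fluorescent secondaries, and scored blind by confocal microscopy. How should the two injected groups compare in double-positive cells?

We should find clearly more double-positive cells in the blastomere group, and essentially none in the embryonic stem cell group. An 8-cell blastomere can still form trophectoderm as well as inner cell mass, so its descendants can become trophoblast, although the contribution will vary among placentas. Conventional embryonic stem cells are largely restricted to epiblast derivatives. They can supply fetal vessels and mesenchyme in the labyrinth, but those cells will lack trophoblast markers.

Placenta does autofluoresce and can bind antibodies nonspecifically, so we might wonder whether host trophoblast could pass for donor cells. To erase the difference, that background would have to rival the antibody-stained signal of an abundant reporter, and we would then see it plainly in the uninjected placentas. Those controls set our threshold, both injected groups share the same background, and blind scoring keeps the standard equal. Background should therefore leave the comparison intact.

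We expect patches of tdTomato-positive trophoblast in blastomere chimeras, while trophoblast in the stem cell chimeras should look like that of uninjected controls.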